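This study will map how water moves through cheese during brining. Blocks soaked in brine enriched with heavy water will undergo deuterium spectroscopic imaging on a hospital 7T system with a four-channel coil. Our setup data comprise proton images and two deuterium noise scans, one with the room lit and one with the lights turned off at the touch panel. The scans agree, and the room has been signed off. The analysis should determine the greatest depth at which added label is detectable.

Both setup scans were taken with the lighting circuit still live. A touch panel can leave lamp power supplies running, so agreement between those scans says nothing about interference they share. Such noise would obscure the faint, deep signal and make penetration look shallower.

We will therefore add a reference with the lighting breaker off. Hospital facilities will identify and label that breaker, possibly in the technical room, approve operator switching, and confirm that the intercom, emergency lights, oxygen monitor and ventilation still work.

Using a phantom behind the closed RF door, we will alternate several times between lit, panel-off and breaker-off recordings, without transmission or changes in gain or bandwidth. We will compare spectra, channel covariance and each channel's standard deviation. If panel-off noise is R times breaker-off noise, the smallest detectable signal is roughly R times larger.

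No typical value of R is established. If there is no repeatable difference, the panel will suffice. Otherwise, cheese, calibration standards and noise prescans will all be measured with the breaker off.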